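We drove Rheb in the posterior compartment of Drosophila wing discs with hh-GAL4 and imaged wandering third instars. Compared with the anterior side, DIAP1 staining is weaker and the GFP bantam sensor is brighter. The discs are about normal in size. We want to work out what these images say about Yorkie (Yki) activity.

Reporting Yki inhibition would assign a cause that these images cannot identify. Consider how each signal arises. At steady state:

DIAP1 protein = diap1 mRNA × translation rate per mRNA ÷ protein decay constant.

Yki drives production of the mRNA, so protein can fall with Yki unchanged. Likewise, the sensor brightens whenever bantam activity drops, whatever the reason. Both products oppose apoptosis, so one death-promoting response could lower both. Rheb hyperactivates TOR, which appears to lower them without Yki, although evidence is limited and the mechanism unknown.

The test must therefore sit closer to Yki. Measure fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter, using Yki knockdown to show that each can fall. Falling reporters support inhibition. Steady reporters with less DIAP1 indicate a bypass.

Transcription in turn requires enhancer binding, which nuclear entry does not guarantee. TOR inhibition makes wing pouch Yki more nuclear and less phosphorylated while binding and output fall. Resolve conflicts by chromatin immunoprecipitation, with IgG, unrelated-locus and Yki-knockdown controls.

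Until then, report the two decreases, with a Yki-independent explanation favored.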